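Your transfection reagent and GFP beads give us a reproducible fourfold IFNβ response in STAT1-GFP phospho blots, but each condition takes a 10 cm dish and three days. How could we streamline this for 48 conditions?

I would transfect one batch of cells, split it into 24-well plates and blot whole lysates without the beads. STAT1-GFP runs at about 120 kDa, clear of endogenous STAT1 at 84 and 91 kDa, so you probably don't need the pulldown.

Transfect in suspension at your current DNA-to-reagent ratio, allowing about one thirtieth of a dish per well. Four dishes' worth covers 48 conditions in duplicate, with untreated and reference IFNβ wells on every plate. Stimulate 24 hours later, staggering additions to keep the timing equal. Rinse with cold PBS, lyse in 60 µl of SDS sample buffer with phosphatase inhibitors, heat, and sonicate if viscous. Load 10 to 15 µl on 26-well midi gels and read pY701 and GFP in two fluorescent channels.

First compare a few wells, with and without IFNβ, against your dish protocol to confirm that the fourfold response holds. If the signal is too weak, use 12-well plates and your usual IP lysis buffer, then capture with 5 to 10 µl of magnetic GFP bead slurry in a 96-well plate.

If the conditions are different constructs, reverse transfect each well separately. For a recurring screen, a stable pool removes the transfection, and a pY701 HTRF or AlphaLISA assay gives same-day results, although it also detects endogenous STAT1.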